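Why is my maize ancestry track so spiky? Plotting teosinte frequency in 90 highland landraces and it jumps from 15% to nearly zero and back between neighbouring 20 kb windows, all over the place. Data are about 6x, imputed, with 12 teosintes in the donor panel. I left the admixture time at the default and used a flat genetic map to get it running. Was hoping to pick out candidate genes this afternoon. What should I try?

Most likely the caller is switching on noise, with a small donor panel and unsuitable settings making it miss real tracts. First check that uncalled windows aren't plotted as zero, and whether dips coincide with few informative SNPs or poor imputation. Mask those that do.

Then rerun one chromosome with a maize NAM genetic map on your assembly, trying 1,000, 3,000 and 6,000 generations, since this admixture is old. If individual tracts still break at the same spots, try well-genotyped, unimputed sites and more mexicana donors, because imputation against maize can erase teosinte alleles. Even then, 20 kb may be too fine, since short, old tracts can be missed in every carrier.

For this afternoon, shortlist broad peaks in 200 to 500 kb windows, and hold off on individual genes until the peaks survive the rerun and a second caller. If the callers disagree, widen the windows, to megabases if needed. Inv4m on chromosome 4 is a handy positive control.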